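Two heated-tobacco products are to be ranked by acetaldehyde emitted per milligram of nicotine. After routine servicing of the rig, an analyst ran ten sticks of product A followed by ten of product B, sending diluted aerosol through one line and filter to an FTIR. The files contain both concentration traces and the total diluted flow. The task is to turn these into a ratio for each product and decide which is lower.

Product B was measured through product A's deposits. To see why that matters, let a stick emit nicotine mass N, while the path retains a net fraction f during measurement. Then

Y = Q × ∫(C − background) dt = (1 − f)N,

where Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. Acetaldehyde passes almost freely, so

measured ratio ≈ true ratio/(1 − f).

As condensate accumulates, f can grow, inflating later ratios and penalising B. Losing a third of the nicotine would raise the ratio by half. A plateau implies only that f has steadied, and cigarettes need not share the same f.

Retained nicotine escapes slowly, so a growing delay behind acetaldehyde signals retention. The least biased sticks are therefore the earliest on a clean path.

Keep A's opening sticks, before delay increases or Y falls. Remeasure B likewise after cleaning and fitting a new filter. Divide integrated acetaldehyde by integrated nicotine, tails included, and rank using replicate short runs. This model is simplified, and f may start above zero, so verify nicotine against direct pad collection.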